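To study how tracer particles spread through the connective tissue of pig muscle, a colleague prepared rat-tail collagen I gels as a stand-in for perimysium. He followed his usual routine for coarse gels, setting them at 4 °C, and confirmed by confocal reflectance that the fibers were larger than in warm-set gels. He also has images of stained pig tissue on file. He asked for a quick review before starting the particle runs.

Being coarser than a warm-set gel does not make his gel a match for perimysium. Ordinary warm-set collagen is the finest starting point, and cold gelation can improve on it while still missing bundles over 1 µm wide and sometimes over 60 µm long. His benchmark should be the pig images, analyzed with the same ridge detection as the gels.

Crowding is the better route to that scale. He should mix neutralized collagen (2.25 mg/mL, pH 7.5) with an equal volume of 8 kDa polyethylene glycol (PEG) at around 400 mg/mL in PBS, giving approximately 100% fractional volume occupancy. After one hour at 37 °C, two PBS rinses remove soluble PEG.

The molecular weight matters greatly. Higher weights at equal occupancy reduce both fiber length and width, conceivably through viscosity, so he should turn to them only if the bundles come out too large.

These trends have not been widely reproduced, which makes reimaging essential. Density and alignment also affect particle movement and need separate checks.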